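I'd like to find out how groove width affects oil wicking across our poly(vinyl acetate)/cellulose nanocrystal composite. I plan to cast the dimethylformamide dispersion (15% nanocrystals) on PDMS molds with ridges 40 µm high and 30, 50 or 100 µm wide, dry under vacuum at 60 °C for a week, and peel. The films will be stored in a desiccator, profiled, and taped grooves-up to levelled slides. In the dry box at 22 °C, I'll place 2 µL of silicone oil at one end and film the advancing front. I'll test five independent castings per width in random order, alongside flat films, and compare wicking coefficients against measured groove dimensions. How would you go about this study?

The first question is whether the grooves keep their shape between peeling and filming. Poly(vinyl acetate) has a glass transition of roughly 30 to 40 °C, and absorbed water or residual dimethylformamide can lower it enough to allow creep. Here, however, a week under vacuum at 60 °C keeps the polymer mobile while the solvent escapes. The film then cools, sits in a desiccator and is tested in a dry box at 22 °C, with little opportunity to absorb water. The nanocrystals stiffen it further, and profiling captures any shrinkage or peeling distortion.

The oil could also alter the surface as it advances. Silicone oil is a poor solvent for poly(vinyl acetate) and does not appreciably swell cellulose, so the walls should remain intact. At ordinary viscosities it barely evaporates. Traces of siloxane transferred from the mold could matter for water, but silicone oil has such low surface tension that it should still wet the grooves, and all widths share the same mold material.

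Geometry and supply also look adequate. An open rectangular groove wicks when the cosine of the contact angle exceeds its width divided by the sum of its width and twice its depth. For the widest groove, this requires an angle below roughly 56 degrees, which silicone oil should meet comfortably. That groove holds about 4 nL per millimetre, so 2 µL is ample for several grooves over centimetre distances. The drop's curvature adds some driving pressure initially, but this should become small as it flattens, and the flat films show how far it spreads unaided. Gravity is negligible at this depth on levelled slides.

I would go ahead as planned, obtaining each coefficient from squared front distance against time and comparing it with the measured dimensions. I am fairly confident that softening, swelling and oil depletion pose little risk under these conditions, and that differences between widths will reflect groove geometry.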